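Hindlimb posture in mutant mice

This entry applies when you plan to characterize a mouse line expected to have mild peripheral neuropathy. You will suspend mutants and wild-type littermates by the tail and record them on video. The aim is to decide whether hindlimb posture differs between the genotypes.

1. Film six minutes with ethical approval, stopping for distress. L-MPZ heterozygotes tend to close their hindlimbs late, which brief scoring would probably miss.
2. Compare group hindlimb angles at 1–2 and, primarily, 4–5 minutes to capture gradual narrowing.
3. Score the first 30 seconds too, because the benefit of longer testing in your line is unproven.
4. Corroborate with nerve conduction and rotarod. Deficits support the likely motor cause but cannot exclude passive hanging.
5. Keep the full duration if the genotypes separate only late.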